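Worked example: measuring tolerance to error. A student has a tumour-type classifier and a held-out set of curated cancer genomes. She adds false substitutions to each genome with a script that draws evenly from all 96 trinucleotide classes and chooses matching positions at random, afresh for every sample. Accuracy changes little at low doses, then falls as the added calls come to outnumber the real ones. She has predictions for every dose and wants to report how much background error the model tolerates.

She should plot accuracy against the fraction of calls that are false and read the decline as the effect of diffuse noise.

That reading would be premature for unfiltered output from a real pipeline. There, a single false substitution tied to a particular context can recur across tumours and cause most of the damage, so the analyst first removes suspect classes individually and rescores. Here the script spreads errors evenly and redraws them for every genome. It creates no dominant artefact to find.

The ordinary analysis therefore applies. She keeps the model fixed, repeats each dose with several random seeds and averages the accuracies. She obtains confidence intervals by resampling tumours, then reports the largest dose at which accuracy stays above the level her application requires. Separate curves for each tumour type will show whether some fail earlier than others.

Her caption should state that the tolerance applies to uniform random errors. It does not establish that the model can safely accept unfiltered calls, whose errors may be far more concentrated.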